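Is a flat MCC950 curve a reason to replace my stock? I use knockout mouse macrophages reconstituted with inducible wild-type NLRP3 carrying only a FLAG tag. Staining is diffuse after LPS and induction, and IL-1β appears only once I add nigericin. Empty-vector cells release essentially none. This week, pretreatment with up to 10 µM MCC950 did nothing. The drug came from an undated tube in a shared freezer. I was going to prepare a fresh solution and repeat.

Yes, start with fresh drug and check your dilutions.

There is a biological way for wild-type NLRP3 to resist MCC950, but it involves a fused scaffold that clusters the protein and turns it on without any stimulus. That clustering is thought to destabilize the closed form of the NACHT domain. In such cells a flat curve can occur with perfectly good compound, and you would turn to inhibitors that act differently.

Your protein stays diffuse and silent until nigericin arrives, and FLAG is just a short epitope. You have conventional activation, which MCC950 should block, so the tube or the dosing is the leading suspect.

Dissolve new powder and run the old and new solutions side by side at 0.1, 1 and 10 µM. Add them to primed, induced cells about 30 minutes before nigericin, and keep them present if you change the medium. Include matched vehicle wells and wells without nigericin, then express IL-1β as a percentage of the stimulated vehicle value. Expect strong inhibition at the upper doses. If only the new solution gives it, discard the old tube.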